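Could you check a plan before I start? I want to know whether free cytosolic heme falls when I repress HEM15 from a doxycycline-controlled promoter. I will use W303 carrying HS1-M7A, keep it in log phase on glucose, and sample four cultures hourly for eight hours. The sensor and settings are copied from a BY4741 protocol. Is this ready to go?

You are borrowing a starting level along with that protocol, and it was set in a different laboratory lineage. Old stocks accumulate defects, so what is usual in one needn't hold in the next. People silencing the common enzyme NSD1 run into this in HepG2 cells, which scarcely express it and so offer almost nothing to reduce.

For you, the unusual stock is BY4741, where a transposon weakens Hap1 and leaves more heme free. Your own cells will probably give M7A little to lose. The time course could stay flat through a real depletion, and you would conclude that the pool is well buffered.

The 20–50% occupancy that people expect of M7A comes from that HAP1 defect. W303 has functional Hap1, and a few percent is normal for it and no sign of deficiency. HS1 binds more tightly and starts around 70%, so it should show your decline. That advice is inferred from limited baseline data, and M7A occasionally reaches 40%, so run one pilot with both sensors and no doxycycline. Set the limits in your own strain with heme-depleted cells and permeabilized, hemin-saturated cells. Then commit to whichever sensor starts furthest above its floor relative to replicate noise, most likely HS1.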